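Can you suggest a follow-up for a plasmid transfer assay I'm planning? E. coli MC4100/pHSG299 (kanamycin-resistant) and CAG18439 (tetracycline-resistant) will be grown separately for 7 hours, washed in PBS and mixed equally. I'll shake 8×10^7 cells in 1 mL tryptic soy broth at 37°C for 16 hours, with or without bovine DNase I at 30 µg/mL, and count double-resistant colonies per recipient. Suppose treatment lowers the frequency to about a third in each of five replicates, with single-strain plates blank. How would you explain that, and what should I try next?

The likeliest explanation is transformation: donors release plasmid, recipients take it up, and DNase intercepts it. Roughly two-thirds of transfer, at least, appears to depend on accessible extracellular DNA. I would next test whether donor supernatant can transfer resistance.

One might doubt that DNase stays active in a dense broth culture, but an inactive enzyme would not give a threefold drop five times over. Incomplete digestion would only make you underestimate the role of free DNA, so the remaining third need not represent another mechanism. The blank single-strain plates argue against spontaneous resistance.

Pass donor culture supernatant through a 0.22 µm filter, check that it is sterile, and add it to recipients with active DNase, heat-inactivated DNase or no enzyme. Run mixed-culture filtrate and purified pHSG299 alongside, and confirm the plasmid in several double-resistant colonies by miniprep and digest. DNase-sensitive transfer from filtrate would show that released DNA works without donor contact. Little transfer from any cell-free preparation would suggest that uptake needs freshly released DNA or nearby donors.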